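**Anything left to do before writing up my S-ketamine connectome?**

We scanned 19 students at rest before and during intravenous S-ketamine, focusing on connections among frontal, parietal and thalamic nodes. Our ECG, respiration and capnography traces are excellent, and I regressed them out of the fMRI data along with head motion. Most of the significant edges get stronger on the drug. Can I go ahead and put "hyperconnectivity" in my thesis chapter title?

**Best answer:** Hold off. Ketamine can add structured artefacts that survive even excellent physiological regression and resemble connectivity. Removing noise components with spatial independent component analysis (ICA) can turn mostly increases into mostly decreases.

Add those components to your regression and compare results with and without them. Then phase-randomise the ICA and physiological regressors (|r| < 0.1 with their originals) and add them to a motion-plus-tissue model. If increases persist there, regressor count doesn't explain a reversal.

Lead with ICA but show both, because it can remove neural signal too.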